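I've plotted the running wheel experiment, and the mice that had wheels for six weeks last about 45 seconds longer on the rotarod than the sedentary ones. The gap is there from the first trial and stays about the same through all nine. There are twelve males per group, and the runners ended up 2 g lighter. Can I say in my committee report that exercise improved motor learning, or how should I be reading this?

I'd say that exercise improved rotarod performance. Better learning would show up as a steeper rise across trials, whereas your runners start ahead and both groups then change by about the same amount. That could reflect better coordination, grip, fitness, skills carried over from the wheel, or lower weight. If the mice often clung and rode around the rod and you have video, time the first full rotation and count rotations. Similar times to that point, followed by more rotations and later falls in runners, would suggest the advantage is in holding on.

Three checks on your existing data will sharpen the report.

1. Fit a mixed model or repeated measures ANOVA with group, trial and their interaction. Group tests the performance gap, trial tests improvement with practice, and the interaction tests whether improvement differs. Give confidence intervals, since twelve per group could miss a modest learning difference. If mice shared cages and wheels, account for cage too.
2. Plot each mouse's mean latency against weight, looking within each group, and add weight as a covariate. Lighter mice often stay on longer, so 2 g could explain part of the gap. Report both adjusted and unadjusted results, because the weight difference is itself probably an effect of running.
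3. Check whether runners often reach the cutoff in later trials, since a ceiling could conceal faster learning.

If the statistics agree with your plot, you could write: "Male mice given six weeks of wheel access stayed on the rotarod approximately 45 s longer than sedentary controls (n = 12 per group). The advantage was present from the first trial and stable across nine trials, indicating better motor performance with no detectable difference in learning rate. Runners were 2 g lighter, which may have contributed."

For another cohort, give controls locked wheels to separate running from enrichment. If learning is the main question, add a task less like running, such as skilled reaching, where the groups are more likely to start level.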